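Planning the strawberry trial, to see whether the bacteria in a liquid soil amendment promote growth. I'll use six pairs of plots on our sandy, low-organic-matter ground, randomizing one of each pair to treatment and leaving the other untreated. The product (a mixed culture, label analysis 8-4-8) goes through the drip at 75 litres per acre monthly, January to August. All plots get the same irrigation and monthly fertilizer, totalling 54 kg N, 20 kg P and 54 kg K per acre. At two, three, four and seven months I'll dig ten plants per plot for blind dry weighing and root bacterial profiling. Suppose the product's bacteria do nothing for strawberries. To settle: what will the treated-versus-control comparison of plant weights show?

With inactive bacteria, randomized pairs and identical base fertilizer, the obvious expectation is that treated and control plants will weigh about the same.

But the product is labelled 8-4-8, so it is also a fertilizer, and the amount matters. Eight applications of 75 litres make 600 litres per acre, or roughly 700 kg at an assumed density of 1.2 kg per litre. That supplies about 55 kg of nitrogen. Reading the other label figures as the usual oxides, it also supplies roughly 12 kg P and 45 kg K. Against the base programme of 54, 20 and 54 kg, treated plots get about twice the nitrogen, 60% more phosphorus and nearly twice the potassium.

This would matter little if the controls already had all the nutrients they could use. On sandy ground with little organic matter, where nitrogen leaches readily and reserves are small, that is unlikely. Blind weighing cannot remove the difference, and finding the product's bacteria on roots would not show that they caused any growth.

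The treated plants will therefore probably be heavier even though the bacteria do nothing, most clearly at the later harvests, and I could wrongly credit the microbes. To test the bacteria, I need to give the control plots sterilized product at the same rate and schedule, checking that its nutrient content is unchanged. Only an advantage of live over sterilized product would support a benefit from the living culture.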